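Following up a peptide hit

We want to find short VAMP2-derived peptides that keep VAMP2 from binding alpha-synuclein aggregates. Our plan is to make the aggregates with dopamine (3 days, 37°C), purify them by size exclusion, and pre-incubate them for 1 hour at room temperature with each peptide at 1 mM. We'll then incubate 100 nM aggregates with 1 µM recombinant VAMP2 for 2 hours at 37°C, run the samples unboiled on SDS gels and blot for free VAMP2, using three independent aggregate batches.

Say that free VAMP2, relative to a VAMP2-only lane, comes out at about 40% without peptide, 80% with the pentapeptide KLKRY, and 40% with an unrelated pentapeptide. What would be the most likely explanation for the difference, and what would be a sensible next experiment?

KLKRY has three basic residues out of five, giving it a net charge of about +3, while alpha-synuclein has a strongly acidic C-terminal tail. At 1 mM, the peptide is in 1,000-fold excess over VAMP2 and 10,000-fold excess over aggregates, so even weak electrostatic binding could cover much of that surface. The unrelated pentapeptide shows that not just any peptide will do, but unless it is similarly charged, it cannot separate sequence recognition from attraction to a cation.

That affects how specific you can call the hit, while leaving the basic reading intact. The most likely explanation is that KLKRY binds the aggregates and reduces their capture of VAMP2. The captured fraction falls from about 60% to 20%, which is roughly two-thirds inhibition. These numbers do not yet show that the peptide mimics the site through which VAMP2 binds.

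The sensible next experiment is a dose response, from roughly 1 µM to 1 mM, comparing KLKRY with scrambled versions and a charge-matched peptide such as KAKRA across your three batches. Keep the pH and peptide counterion matched, include VAMP2 plus peptide without aggregates, and check that shifted VAMP2 falls as the free band recovers.

If KLKRY works at substantially lower concentrations than those controls, you have a sequence-dependent inhibitor worth an alanine scan. If they all work alike, the inhibition is mainly due to charge.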